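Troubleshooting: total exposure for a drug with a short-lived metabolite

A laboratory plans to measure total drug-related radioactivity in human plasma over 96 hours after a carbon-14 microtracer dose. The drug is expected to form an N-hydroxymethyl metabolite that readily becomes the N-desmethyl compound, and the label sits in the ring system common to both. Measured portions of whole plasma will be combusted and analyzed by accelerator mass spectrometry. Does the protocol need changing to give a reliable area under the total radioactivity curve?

No change is needed. Unstable hydroxylated metabolites cause trouble when plasma is extracted, evaporated and separated to identify individual compounds. In that setting, one can be missing from the radioprofile even at about 90% recovery, probably having been lost during preparation. That is when it pays to compare short and full workups and look at fresh aliquots by LC-MS.

Here, whole plasma goes to combustion. There is no extraction residue in which label could be left behind, and no fraction selection that could overlook it. Conversion to the N-desmethyl compound also leaves the answer unchanged, since the labeled ring stays in the sample and is counted in either form. The measurement makes no claim about which molecules carry the label.

Run the usual standards, blanks and quality controls. Subtract each participant's predose carbon-14 background, and convert the net result to drug equivalents using the plasma carbon content and the specific activity of the dose. Integrate those concentrations over the 96 hours, and report the area as total drug-related exposure for that interval, with no correction for metabolite instability.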